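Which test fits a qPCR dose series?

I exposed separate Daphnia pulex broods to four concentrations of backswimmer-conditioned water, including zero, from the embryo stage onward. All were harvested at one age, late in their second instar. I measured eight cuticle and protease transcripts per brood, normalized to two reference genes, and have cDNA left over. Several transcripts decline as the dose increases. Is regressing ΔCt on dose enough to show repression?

No, because higher-dose broods might simply be further from molting, which could produce the same decline. Use your leftover cDNA to measure kkv and nvd1, which are high in premolt. Group broods into sub-stages by those levels, count each dose within each group, and compare only doses replicated within a sub-stage. Summarize the two markers' ΔCt values by their first principal component, then test `ΔCt ~ phase + dose` against `ΔCt ~ phase`. Keep your targets, since they may follow both molting and cue. If phase scores do not overlap across doses, these samples cannot distinguish the explanations.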